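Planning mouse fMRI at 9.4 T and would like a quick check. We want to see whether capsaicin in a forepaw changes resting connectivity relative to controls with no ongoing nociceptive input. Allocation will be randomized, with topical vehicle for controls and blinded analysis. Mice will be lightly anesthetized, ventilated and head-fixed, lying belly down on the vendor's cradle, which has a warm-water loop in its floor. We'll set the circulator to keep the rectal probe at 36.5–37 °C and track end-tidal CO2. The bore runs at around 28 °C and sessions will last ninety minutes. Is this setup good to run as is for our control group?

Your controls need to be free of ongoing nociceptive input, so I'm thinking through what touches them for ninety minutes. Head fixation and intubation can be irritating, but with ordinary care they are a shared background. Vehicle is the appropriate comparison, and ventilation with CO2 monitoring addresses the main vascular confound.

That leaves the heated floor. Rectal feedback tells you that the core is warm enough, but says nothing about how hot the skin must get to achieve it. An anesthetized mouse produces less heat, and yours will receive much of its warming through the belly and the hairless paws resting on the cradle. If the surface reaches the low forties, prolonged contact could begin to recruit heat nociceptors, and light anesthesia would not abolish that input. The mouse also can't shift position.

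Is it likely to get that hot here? The bore sounds warm, but it is still almost nine degrees below core. The mouse loses heat over most of its surface, and the floor must replace the deficit through one small patch. That patch has to run above core, possibly well into the nociceptive range. Limited experimental evidence suggests that conventional cradles can reach about 44 to 47 °C under the trunk while rectal temperature looks normal.

Your controls could therefore receive ninety minutes of noxious heat, and randomization and blinding would not reveal something both groups share. Simply turning the water down would let the core cool. Checking only at the forepaws could also mislead, since the front may be much cooler than the loop.

I wouldn't run it as is. Measure the skin and floor interface directly over the pipes, using a probe calibrated in the magnet, once rectal temperature is stable. If it exceeds about 39 °C, warm the surrounding air to about 36 °C so that the floor can run cooler.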